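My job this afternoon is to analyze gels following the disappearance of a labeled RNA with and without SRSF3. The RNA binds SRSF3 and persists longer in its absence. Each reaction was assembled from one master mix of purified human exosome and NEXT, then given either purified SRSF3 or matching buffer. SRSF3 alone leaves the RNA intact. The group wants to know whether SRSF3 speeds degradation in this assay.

A hasty conclusion can credit SRSF3 with an effect of missing decay machinery when the data come from knockdown cells. In HeLa, depleting it also lowers the NEXT proteins RBM7, ZCCHC8 and MTR4, so there I would blot for them.

These tubes, however, all received their machinery from one mix. Leaving out SRSF3 does not reduce that supply. I will fit the decay curves as usual, compare rates across replicates and, if the difference holds, report that SRSF3 accelerates degradation in this purified system.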